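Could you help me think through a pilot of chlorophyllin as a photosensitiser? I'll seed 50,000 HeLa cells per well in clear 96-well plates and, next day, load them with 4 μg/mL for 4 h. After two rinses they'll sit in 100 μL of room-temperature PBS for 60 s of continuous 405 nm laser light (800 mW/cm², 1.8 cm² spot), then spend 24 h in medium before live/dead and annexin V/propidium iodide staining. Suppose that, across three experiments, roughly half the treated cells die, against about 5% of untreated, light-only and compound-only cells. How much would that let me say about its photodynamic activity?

Let's start with the dose: 800 mW/cm² for 60 s is 48 J/cm², or about 15 J into a 0.32 cm² well. Could we simply be cooking the cells? The light-only control covers absorption by PBS and plastic, but not by the dye, so we need an estimate.

Our 100 μL takes about 0.4 J per degree. Killing within a minute needs roughly a 30-degree rise from room temperature, so we would have to capture most of the beam. Yet even the loading solution, around 6 μM over 3 mm, would absorb only roughly 10–35%, and we rinse most of that away. If the cells retain enough to absorb a few percent, we get about one degree of bulk warming. Heat spreads millimetres in a minute, so even the monolayer should rise only a few degrees. Heating cannot plausibly explain the deaths.

Could oxygen run out? The well holds roughly 25 nmol, against perhaps hundreds of nanomoles of absorbed photons, so local depletion is possible, as is bleaching. Both would cap the killing rather than create a false positive.

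We can therefore read 50% death against 5% in all three controls as good evidence that chlorophyllin photosensitises HeLa cells under these conditions. It would not identify the reactive species or establish tumour selectivity, and staining at 24 hours alone would not settle the death pathway. The pilot is sound, with wells spaced so that the 15 mm spot exposes only its intended target.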